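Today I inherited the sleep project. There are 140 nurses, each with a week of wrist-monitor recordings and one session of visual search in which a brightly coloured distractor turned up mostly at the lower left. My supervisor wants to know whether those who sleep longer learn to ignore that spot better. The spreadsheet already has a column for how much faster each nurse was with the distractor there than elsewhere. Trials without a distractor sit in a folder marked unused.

I could correlate that column with sleep in a minute, but what would it mean? A nurse who is barely distracted has little time to save at the lower left. If sleep relates to distractibility, I could get a correlation even with identical learning.

So I need the unused folder. I'll split each nurse's correct rare-location trials, subtracting the lower-left mean from one half's mean for suppression (S), and the no-distractor mean from the other's for capture (C). That keeps shared noise out. Taking sleep as Y, I'll report rSY and (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)], both with intervals, remembering that noisy capture scores make the adjustment incomplete.

Does S even rank these nurses consistently? A few unusual ones could make it seem so. I'll plot odd against even trials, flag squared robust distances over 13.8, and redo the split-half reliability and correlations without those nurses.

I'll only say "learning" if the association holds through both checks. If reliability ends up near zero, a null tells me nothing about sleep.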